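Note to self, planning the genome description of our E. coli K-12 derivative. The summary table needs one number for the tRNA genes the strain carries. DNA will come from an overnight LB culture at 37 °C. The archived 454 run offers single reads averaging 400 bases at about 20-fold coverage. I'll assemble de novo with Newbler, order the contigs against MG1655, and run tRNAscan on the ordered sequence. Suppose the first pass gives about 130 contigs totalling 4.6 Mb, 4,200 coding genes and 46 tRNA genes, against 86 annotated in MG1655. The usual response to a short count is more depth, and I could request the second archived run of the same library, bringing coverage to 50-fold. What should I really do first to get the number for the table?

Let's ask first whether we are short of sequence. At 20-fold coverage, random gaps should be rare, and 4.6 Mb with 4,200 coding genes is nearly a complete K-12 genome. Losing almost half the tRNA genes by chance would be extraordinary. Real deletion on that scale is also implausible, and 454 homopolymer errors should not hide forty genes from tRNAscan.

Counting genes on a draft works when each gene has its own distinguishable sequence. Many E. coli tRNA genes are instead identical copies, arranged in tandem arrays or inside the seven rRNA operons. Our 400-base reads cannot span those roughly 5 kb operons or the longer arrays, so Newbler can collapse copies or leave them in short contigs that are dropped during ordering. Ordering against MG1655 does not put them back. That is probably our shortfall, and it fits a draft with about 130 contigs and nearly all its coding genes.

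Would 50-fold coverage help? The same library gives us the same read lengths, so the repeats would remain largely unresolved. Scanning the unplaced contigs might recover some genes, but would still count collapsed copies once. Nor can we simply write 86, since a derivative may have lost or gained copies.

The reads retain the information that assembly discarded. We should first map the existing run to MG1655, keeping reads that match several places, and audit all 86 genes. For each locus we look for reads joining it to unique flanking sequence, and for repeated families we compare pooled depth with single-copy depth. Because depth distinguishes five copies from six poorly, we use PCR across any array that remains ambiguous. We then report that total, labelled as reference-guided, and leave the second run in the archive. I am very confident that 46 is an undercount, and I expect the result to be at or near 86.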